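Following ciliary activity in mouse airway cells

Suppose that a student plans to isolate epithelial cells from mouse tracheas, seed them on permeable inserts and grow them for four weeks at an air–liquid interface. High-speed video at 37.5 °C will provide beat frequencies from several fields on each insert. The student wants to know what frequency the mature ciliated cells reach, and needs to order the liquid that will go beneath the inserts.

The right purchase is a complete airway epithelial medium. Such medium is an unnecessary expense when freshly dissected mouse trachea is kept warm and measured within twelve hours. For that purpose, a small, static bath of 150 mM NaCl and 4.15 mM KCl, with 10 mM glucose beyond two hours, maintains frequency comparably.

These cells, however, must grow for four weeks. They have to divide, differentiate and build cilia, and salts and glucose provide neither amino acids nor vitamins. The richer medium is doing essential work.

Seed the cells in complete growth medium and keep them submerged until they are confluent. Then remove the liquid from the upper surface and supply complete differentiation medium from below. Replace it about every two days, and use the CO₂ concentration for which it was formulated. For recording, let each insert settle at 37.5 °C, film several fields and average their frequencies. Compare inserts of the same age at the same interval after feeding.

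The student should order enough complete medium for all four weeks and follow the standard culture protocol.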